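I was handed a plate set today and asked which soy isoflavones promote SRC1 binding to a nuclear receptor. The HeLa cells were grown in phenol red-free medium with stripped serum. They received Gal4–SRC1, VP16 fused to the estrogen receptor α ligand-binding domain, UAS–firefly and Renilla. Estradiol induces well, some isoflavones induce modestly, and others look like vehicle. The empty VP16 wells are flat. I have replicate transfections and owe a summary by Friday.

Before I call anything negative, is a partner protein missing from this mix? That would worry me with FXR. It pairs with RXR, and without extra RXR these assays can miss real coactivator recruitment even though Gal4 takes care of DNA binding. I would consider the same possibility for other RXR partners.

This construct is estrogen receptor α, though, which forms homodimers. The plasmid already supplies both halves of the dimer, so I have no reason to add RXR or repeat the plates.

I'll do the ordinary analysis. I'll divide firefly by Renilla in every well, then divide each treated ratio by the mean vehicle ratio from the same transfection mix. I'll summarize those fold changes across independent transfections, showing their spread, with estradiol as the reference. I'll also scan the raw Renilla values for drops that suggest toxicity.

The flat empty VP16 wells support receptor dependence. Compounds that match vehicle will go into Friday's summary as giving no detectable SRC1 recruitment at the concentration tested.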